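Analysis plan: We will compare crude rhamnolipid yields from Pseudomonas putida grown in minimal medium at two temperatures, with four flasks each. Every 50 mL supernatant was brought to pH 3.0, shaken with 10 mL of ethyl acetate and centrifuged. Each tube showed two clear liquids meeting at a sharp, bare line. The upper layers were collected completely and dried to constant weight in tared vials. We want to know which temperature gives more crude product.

Rhamnolipid can leave the water without reaching the solvent if it becomes trapped in a layer between them. Such an interphase is favored by too much or too little acid, or by peptide-rich medium, and it makes extract weights understate production. These tubes had nothing at the boundary, so that loss does not apply and ordinary weighing is appropriate.

We will subtract each vial's tare, divide by 0.050 L and report crude extract in grams per liter. We will compare temperatures using the difference in means and its 95% confidence interval, treating flasks as replicates.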